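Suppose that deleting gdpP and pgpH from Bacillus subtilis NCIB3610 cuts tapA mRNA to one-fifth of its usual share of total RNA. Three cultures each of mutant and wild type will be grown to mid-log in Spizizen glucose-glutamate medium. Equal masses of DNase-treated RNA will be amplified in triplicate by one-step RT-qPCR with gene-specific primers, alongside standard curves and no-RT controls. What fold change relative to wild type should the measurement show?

Loading equal masses of RNA means that the assay measures tapA mRNA as a share of total RNA, which is exactly the quantity that has fallen. Each mutant reaction therefore starts with one-fifth as much template.

With no reference transcript, could a general difference between the RNA preparations shift the reading? It would take a consistent, strain-specific error in quantification or reverse transcription. Both strains are harvested at mid-log in the same medium and processed alike, and their RNA is overwhelmingly ribosomal, so there is little reason to expect one. Ordinary loading errors of roughly 10–20% amount to about a quarter of a cycle and scatter across the independent cultures. DNase treatment and the no-RT controls cover genomic DNA, while the standard curves account for amplification efficiency.

At close to 100% efficiency, fivefold less template delays the threshold by log₂5, or about 2.3 cycles, well beyond that scatter. The measurement should show a fold change of about 0.2 relative to wild type, a fivefold decrease.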